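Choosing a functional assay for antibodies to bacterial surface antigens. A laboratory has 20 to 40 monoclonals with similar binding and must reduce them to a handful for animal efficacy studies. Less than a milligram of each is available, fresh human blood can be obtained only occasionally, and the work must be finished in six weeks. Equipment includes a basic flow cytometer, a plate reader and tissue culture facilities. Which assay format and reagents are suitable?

An opsonophagocytic killing assay with differentiated HL-60 cells and baby rabbit complement is the best fit, since it needs only micrograms of antibody and no donors.

Differentiate cells in 0.8% dimethylformamide for five days. Combine about 1,000 CFU of the challenge strain with titrated antibody, 400,000 cells and 12.5% prescreened complement, shake for 45 to 60 minutes at 37°C, and count colonies. Include isotype, cell-free and heat-inactivated complement controls. Start the cultures immediately, allowing three weeks for setup, two for screening and one for confirming finalists with fresh human neutrophils and serum. For human anti-capsular antibodies going into mice, also check neutrophil uptake in 2.5% mouse serum, active and heat-inactivated, since human serum alone may underrate them.

Flow cytometric uptake of fluorescent bacteria is a faster first screen if plating is limiting, although it does not demonstrate killing. For complement-sensitive Gram-negative organisms, a serum bactericidal assay is simpler.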